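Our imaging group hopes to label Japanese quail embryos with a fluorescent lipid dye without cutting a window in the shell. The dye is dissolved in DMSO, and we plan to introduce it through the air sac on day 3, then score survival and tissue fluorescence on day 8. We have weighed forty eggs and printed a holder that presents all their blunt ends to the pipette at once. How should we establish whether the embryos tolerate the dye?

Your holder would keep early embryos upright beneath DMSO while you finish the other eggs. In chickens, a wait of only minutes reportedly increases deaths, probably because the embryo floats just under the air sac. You could end up blaming the dye for those losses.

Print a rack that holds the eggs sideways, and melt your paraffin before starting. Randomise viable eggs and alternate dye with vehicle. Disinfect and drill one egg, dose onto its intact inner membrane, seal it and lay it down within seconds. Only then take the next. Keep them horizontal throughout the remaining incubation.

The chicken evidence is anecdotal, and applying it to quail is an inference, so begin by comparing vehicle-treated and uninjected eggs by candling. Scaling the chicken volume of 20 µl by egg mass suggests trying 3 to 4 µl. If vehicle losses are high, check upright delays and membrane punctures, then reduce the volume. Confirm that dye is present in the tissues before treating good survival as evidence of tolerance.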